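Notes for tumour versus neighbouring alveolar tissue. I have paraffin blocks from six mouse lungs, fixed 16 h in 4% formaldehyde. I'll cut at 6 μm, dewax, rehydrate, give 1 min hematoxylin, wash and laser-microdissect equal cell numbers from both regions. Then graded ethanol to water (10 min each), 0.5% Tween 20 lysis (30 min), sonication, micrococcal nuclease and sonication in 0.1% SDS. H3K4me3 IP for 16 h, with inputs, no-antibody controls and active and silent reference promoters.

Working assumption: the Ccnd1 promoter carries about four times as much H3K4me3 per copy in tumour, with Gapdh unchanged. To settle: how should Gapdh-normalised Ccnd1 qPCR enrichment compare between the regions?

Gapdh-normalised Ccnd1 enrichment should be about four times higher in tumour than in neighbouring alveolar tissue.

For each region, I'll calculate percent input at Ccnd1 and divide it by percent input at Gapdh. The input corrects for the number of promoter copies entering the IP, including any Ccnd1 gain in the tumour. Gapdh then corrects for overall IP efficiency. Since its mark is unchanged, the tumour-to-alveolar ratio is 4 divided by 1. For illustration, if Ccnd1/Gapdh is 0.25 in alveolar tissue, it should be about 1.0 in tumour.

Could fixation or hematoxylin distort that ratio? Sixteen hours of formaldehyde will reduce chromatin recovery and epitope access, and the brief stain may cost a little more. To change the answer, though, these losses would have to affect Ccnd1 differently from Gapdh, and do so differently in the two regions. Both regions come from the same sections and share their fixation, staining and extraction, and both promoters are recovered through the same epitope. Even if the denser tumour releases chromatin less readily, the input and Gapdh corrections should largely remove that difference. I expect lower yield than from fresh tissue, with the fold change largely preserved.

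The planned controls will show whether the signal is in a usable range. Active promoters should stand well above the silent promoter and no-antibody samples, and alveolar Ccnd1 should also clear background, since it is the denominator.

I'll calculate one tumour-to-alveolar ratio per mouse and analyse the six on a log scale. Individual lungs will scatter, but the geometric mean should be near four, equivalent to Ccnd1 appearing about two cycles earlier in tumour after normalisation, assuming efficient PCR.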